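A fly geneticist would naturally assume that a cell given everything needed to switch on a fluorescent recombination reporter will glow. Yet reporters placed inside certain genes stay dark in certain neurons, possibly because the cell silences the whole region. Counting glowing cells could then miss recombination.

Microbiologists face something similar when counting bacteria that escape an engineered dependence on a cell-wall ingredient. Ordinary agar yields fewer escapees than protective agar, probably because fragile ones burst. Both counts ask for the event and something more.

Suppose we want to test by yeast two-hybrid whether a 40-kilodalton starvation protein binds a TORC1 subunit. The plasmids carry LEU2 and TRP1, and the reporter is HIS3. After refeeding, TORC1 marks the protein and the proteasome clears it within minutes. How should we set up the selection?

Here, too, the signal has a further condition, and whatever fails it will be counted as absent. As the reporter must stay active and the bacterium intact, our protein must persist. Nutritious agar probably prevents that, so we could dismiss a real partnership.

As with the bacteria, the answer is a different plate. Rapamycin would inhibit TORC1, but it disturbs our bait, and a dose low enough to allow growth may not protect the protein. Inhibit the proteasome instead, with 75 µM MG-132, 0.5% DMSO and 0.003% SDS, which helps the drug enter. Treat these amounts as a starting point. Include plates lacking only the drug, and after three days at 30°C look for growth beyond a negative control's.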